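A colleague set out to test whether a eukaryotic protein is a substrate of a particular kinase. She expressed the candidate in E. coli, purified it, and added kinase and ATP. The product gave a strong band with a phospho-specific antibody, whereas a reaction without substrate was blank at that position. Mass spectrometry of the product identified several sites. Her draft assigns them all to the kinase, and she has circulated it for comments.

Measure the untreated protein from the very same preparation, both by blot and by mass spectrometry with serine, threonine and tyrosine phosphorylation allowed. The bacterial host can put phosphate on all three, even when the protein has no kinase domain. Her blank lane contains no substrate, so it says nothing about what the substrate brought with it. How often proteins arrive modified is poorly known, and a negative result would let her continue with standard controls.

If phosphate is present, she should demonstrate new incorporation, ideally using gamma-labelled radioactive ATP with no-substrate, no-kinase and inactive-kinase reactions. With antibodies, she should normalise unsaturated signals to substrate amount and take the complete reaction minus the no-kinase reaction. The difference must be repeatable and require ATP and active kinase. A phosphatase step is no shortcut, as signal can survive it and would still need measuring.

The draft should then claim only sites that are new or stronger relative to the untreated map, supported by mutants that take up less fresh phosphate.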